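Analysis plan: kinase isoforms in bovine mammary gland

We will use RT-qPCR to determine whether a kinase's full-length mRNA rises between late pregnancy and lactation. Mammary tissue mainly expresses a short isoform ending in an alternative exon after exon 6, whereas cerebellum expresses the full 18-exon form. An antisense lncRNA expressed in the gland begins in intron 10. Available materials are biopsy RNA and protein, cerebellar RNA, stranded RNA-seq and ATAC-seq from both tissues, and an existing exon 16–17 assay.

Relying on exons 16–17 could inflate the full-length estimate and mask a real rise. The promoter in intron 10 may also fire in the sense direction, producing an RNA whose unannotated first exon splices onto exons 11–18. Both RNAs would give the same product, which melt curves, sequencing and strand-specific reverse transcription cannot resolve. The precedent is Trdn in mouse heart, so this bovine locus needs its own check.

1. We will map the short isoform's terminal exon and locate the internal promoter using the lncRNA start and ATAC-seq.
2. We will inspect mammary reads for sense coverage resuming beside that promoter and for a new exon splicing into the host. If these appear, or coverage is too thin to judge, all later exons will be treated as shared.
3. The primary assay will have its forward primer upstream of the internal promoter, the choice on which the result chiefly depends. It will run from exon 10 to exon 11, which excludes the short isoform and shows that transcription passed the promoter.
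4. The product must require splicing, because antisense transcription may extend beyond its annotation.
5. We will run the primary and existing assays on the same cDNA. For each, Q = E^(Cq of cerebellum − Cq of biopsy), where E is the amplification factor per cycle from a dilution series. We will check that the internal promoter is quiet in cerebellum.
6. A distal Q far above the primary Q will be taken to suggest internal initiation. Confirmation will use 5′ RACE or a primer in the new first exon.
7. We will normalize the primary Q to stable reference genes and report the ratio of lactation to pregnancy.
8. Because intermediate isoforms may share the junction, we will verify full length by long-range PCR and check protein size by western blot.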